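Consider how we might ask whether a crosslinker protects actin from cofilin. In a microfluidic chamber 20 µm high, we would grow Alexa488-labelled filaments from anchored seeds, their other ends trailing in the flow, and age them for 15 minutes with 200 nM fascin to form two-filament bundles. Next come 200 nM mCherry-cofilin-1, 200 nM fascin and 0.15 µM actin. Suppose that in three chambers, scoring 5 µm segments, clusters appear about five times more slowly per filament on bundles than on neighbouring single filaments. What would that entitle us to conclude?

Counting cofilin clusters under flow is a method built for single filaments. It relies on known filament length, comparable nucleotide state, visible clusters and negligible mechanical disturbance, so I need to ask whether bundles keep those properties. With only two filaments, normalization is simple, both are exposed to solution, and mCherry spots should remain visible. Fifteen minutes of ageing leaves both populations essentially ADP-actin, provided I score the aged lengths and exclude fresh growth.

I do wonder about drag, which creates tension that peaks near the anchor. To explain the result, it would have to differ enough between bundles and singles to change initiation fivefold. At ordinary flow rates, I estimate roughly a piconewton or less on filaments around ten micrometres long. A tight pair experiences little more drag than one filament and usually shares it between two, so tension per filament is similar or lower. Even if one carried the whole load, it would resemble its single neighbours. Tension is therefore an implausible explanation.

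Could fascin simply occupy cofilin's sites without bundling? The single filaments see the same 200 nM fascin, so the comparison already isolates the effect of being in a bundle.

I would conclude that fascin-induced bundling slows the appearance of cofilin clusters about fivefold per filament under these conditions, which is real protection at the initiation step. The result doesn't distinguish obstruction by bound fascin from constraint of filament twist, and cluster growth and severing would need their own measurements.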